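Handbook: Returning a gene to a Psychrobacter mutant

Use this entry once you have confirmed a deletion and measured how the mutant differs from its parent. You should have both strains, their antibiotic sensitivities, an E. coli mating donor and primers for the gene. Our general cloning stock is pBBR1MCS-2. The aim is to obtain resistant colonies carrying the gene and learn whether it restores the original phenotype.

Transconjugant colonies form when cells both receive and maintain a plasmid. Some Psychrobacter strains apparently cannot replicate pBBR1MCS-2, although others support complementation with it. Experience varies among laboratories, so check yours.

1. Choose a mobilizable shuttle carrying a native Psychrobacter replicon, unless another vector is proven in your strain. Better mating cannot rescue failed replication.
2. Transfer it empty into your mutant, so that failure cannot be blamed on an insert.
3. Recover intact plasmid and measure retention without selection, because resistance alone does not establish stable replication.
4. Clone only afterward, to avoid rebuilding constructs.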